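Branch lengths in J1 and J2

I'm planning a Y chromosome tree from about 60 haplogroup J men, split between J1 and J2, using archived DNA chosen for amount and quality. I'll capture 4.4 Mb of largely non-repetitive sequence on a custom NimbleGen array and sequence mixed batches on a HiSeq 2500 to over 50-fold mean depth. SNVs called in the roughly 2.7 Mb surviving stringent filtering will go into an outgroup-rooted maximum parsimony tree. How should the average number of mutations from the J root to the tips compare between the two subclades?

Let's follow a mutation from the germline to the tree. Every man is equally far in time from the J root, roughly 30,000 years. At roughly 0.8 substitutions per billion bases per year over 2.7 Mb, we expect about 65 mutations per lineage.

Could we lose them unevenly during capture or calling? J1 and J2 are about equally distant from the reference, and isolated mismatches barely affect long probes. With good DNA, mixed batches and 50-fold haploid coverage, we should miss very few in either clade. Archive damage rarely reaches a consensus call at that depth, and parsimony loses almost nothing with so few recurrent changes.

The larger issue is shared ancestry. A chance excess on the long J1 stem is inherited by every J1 tip, so thirty men do not give us thirty independent counts. That can separate the means by roughly five to ten mutations without any difference in rate.

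We should therefore expect about equal averages, roughly 60 to 70 mutations in each subclade, with a chance gap of around 10% being unremarkable. Before reading anything into a larger gap, we would test it against a molecular clock on the tree itself.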